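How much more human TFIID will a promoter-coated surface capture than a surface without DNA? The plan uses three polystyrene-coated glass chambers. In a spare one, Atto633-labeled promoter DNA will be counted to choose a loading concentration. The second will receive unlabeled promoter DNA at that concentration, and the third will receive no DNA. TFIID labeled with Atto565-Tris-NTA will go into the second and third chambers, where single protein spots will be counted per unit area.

A spot arises whenever something holds a fluorescent protein near the glass long enough to be imaged. That could be the surface, the DNA, or a dye attached to the DNA. Calling these contributions S, B and D, the spot density in a sparsely occupied chamber is approximately

N = S + B + D.

A matched chamber without DNA gives N₀ = S, so

N − N₀ = B + D.

Subtraction therefore leaves any dye contribution mixed with real binding. This matters when DNA bearing Atto633 is exposed to Atto565-Tris-NTA-labeled TFIID, which appears to stick to that dye. In that arrangement, one maps the DNA and cuts the dye off at a restriction site in the primer before introducing protein.

Here, however, Atto633 is confined to the spare chamber, which never receives TFIID. The DNA that meets the protein has no dye, so D = 0 and

B = N − N₀.

A digest would have no dye to remove. Image the two protein chambers at equal TFIID concentration and incubation time, subtract their spot densities, and report the difference as DNA-dependent capture.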